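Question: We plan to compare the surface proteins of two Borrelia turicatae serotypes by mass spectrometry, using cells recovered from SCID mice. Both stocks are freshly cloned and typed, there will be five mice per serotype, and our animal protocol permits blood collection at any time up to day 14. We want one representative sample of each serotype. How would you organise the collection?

Best answer: Most people would first query the purity of the stocks, but yours are freshly cloned and typed. I'd look at the stretch of growth between that typing and your measurement, during which you need a changeable trait to hold still.

A host without antibodies leaves the starting type alive. It does nothing to prevent spontaneous rearrangements, so new types can build up alongside. Your spirochetes switch surface proteins, and a late sample could therefore contain several. You might conclude that one serotype expresses them all, or that the two serotypes are more alike than they are.

For B. turicatae, I can only suspect that this matters within your window. In its relative B. hermsii, limited evidence says that a clone doesn't stay one serotype in SCID mice: expect most cultures to be detectably mixed by day 10. Why mixtures appear so readily is unknown.

Save inoculum DNA and type serial samples in a pilot. Begin around day 3, remembering that undetectable switching on that day is known from B. hermsii in immunocompetent mice. Compare each animal's expression-locus digest and sequencing trace with the inoculum's, looking for extra bands and double peaks. Then collect on the earliest day that gives enough protein, keep outgrowth short, and combine only samples that pass.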